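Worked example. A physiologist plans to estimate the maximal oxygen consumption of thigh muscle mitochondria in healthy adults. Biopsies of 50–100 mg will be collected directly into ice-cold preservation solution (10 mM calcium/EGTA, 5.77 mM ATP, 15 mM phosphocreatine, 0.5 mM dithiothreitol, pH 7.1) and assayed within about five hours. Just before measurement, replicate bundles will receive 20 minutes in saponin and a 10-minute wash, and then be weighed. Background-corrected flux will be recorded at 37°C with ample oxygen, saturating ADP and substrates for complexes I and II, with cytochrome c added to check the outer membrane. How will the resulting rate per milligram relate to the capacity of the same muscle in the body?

The rate should be a fair estimate of the muscle's mitochondrial capacity per milligram under the stated assay conditions, with no appreciable loss from the wait. It describes what the mitochondria can do when fully supplied, which need not equal what the muscle consumes during exercise.

Saponin permeabilizes the cholesterol-rich surface membrane while largely sparing the cholesterol-poor mitochondrial membranes. The mitochondria stay in place within the fibres, avoiding the losses and selection that come with isolating them. Saturating ADP, ample oxygen and electron supply through both complexes I and II then drive phosphorylation near its maximum, at about resting body temperature.

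Could five hours of storage lower that maximum? It would have to allow substantial calcium overload, energy depletion or oxidative damage, and these conditions guard against each. Ice slows metabolism and degradative enzymes many times over, EGTA holds free calcium near resting levels, ATP and phosphocreatine provide an energy reserve, and dithiothreitol protects thiols. The tissue also stays unpermeabilized until just before measurement. A few hours is well within normal handling for muscle in this solution, and the cytochrome c addition would reveal outer membrane damage in an individual bundle. Early and late bundles should therefore agree within ordinary replicate scatter, and no storage correction is needed.

The physiologist should average the replicates that show little cytochrome c response, commonly less than 10–15%, and report the result in pmol O2 per second per milligram wet weight. Each unit corresponds to about 1.34 mL O2 per minute per kilogram, so an illustrative reading of 80 is about 108 mL/min/kg of muscle. That conversion gives only an approximate comparison with the living thigh, where oxygen delivery, fibre recruitment and temperature also set the rate. The measured value can stand as the muscle's maximal oxidative phosphorylation capacity ex vivo.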